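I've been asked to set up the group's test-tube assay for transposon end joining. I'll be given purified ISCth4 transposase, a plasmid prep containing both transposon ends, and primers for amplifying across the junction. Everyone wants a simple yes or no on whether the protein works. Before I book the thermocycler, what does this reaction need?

The donor needs attention first. My prep will be mostly supercoiled, and ISCth4 joining is undetectable on supercoiled plasmid that works once linearized. I could end up blaming perfectly good protein. Whether cutting helps by releasing supercoils or by opening the circle is unresolved, but I benefit either way. That behavior is documented for one donor, so I'll confirm my own junctions by PCR and sequencing. Any later integration target stays supercoiled. My first job is to cut the donor once, clear of the ends, their flanks and the stretch I'll amplify.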